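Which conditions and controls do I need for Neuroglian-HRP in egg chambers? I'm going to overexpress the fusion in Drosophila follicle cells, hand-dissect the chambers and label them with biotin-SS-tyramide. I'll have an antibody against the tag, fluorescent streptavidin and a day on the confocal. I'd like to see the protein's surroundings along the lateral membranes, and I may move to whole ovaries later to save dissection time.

Most people would start with 500 µM substrate for one minute and trust the signal once the negative controls came out blank. In follicle cells, that gives mainly basement-membrane labelling even from a lateral bait. The controls can look perfect while the brightest biotin lies micrometres from your protein.

I would spend your day like this.

1. Make 10 µM biotin-SS-tyramide your lead condition. Incubate the dissected chambers for 30 minutes, react for one minute in 1 mM hydrogen peroxide, then quench. This drop in concentration is the main thing, as it brings the label to the bait.
2. Alongside it, run 50 and 500 µM for one minute, and 500 µM quenched at 15 seconds. The short pulse is your alternative to dilution.
3. Leave out the enzyme in one control and the substrate in another. Sort out any signal in these before interpreting the rest.
4. Stain with your tag antibody and streptavidin together. Scan the complete thickness of the epithelium with no saturated pixels, since clipping can make a weak lateral signal look comparable to a much stronger basal one.
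5. Pick a condition where the bulk of the biotin follows Neuroglian. A trace of overlap doesn't count. If nothing meets that standard, cut dose or time again, or check for HRP in the wrong place.

This series won't tell you why the matrix gets labelled. Radicals spreading beyond saturated local targets are one candidate, and a little enzyme next to the matrix is another. You benefit from milder conditions whichever is right.

Whole ovaries need their own series. For those, 40 µM is workable with lateral baits, although it hasn't been shown to outperform 500 µM. Start now with dissected chambers at 10 µM, and titrate around 40 µM by imaging when you make the switch.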